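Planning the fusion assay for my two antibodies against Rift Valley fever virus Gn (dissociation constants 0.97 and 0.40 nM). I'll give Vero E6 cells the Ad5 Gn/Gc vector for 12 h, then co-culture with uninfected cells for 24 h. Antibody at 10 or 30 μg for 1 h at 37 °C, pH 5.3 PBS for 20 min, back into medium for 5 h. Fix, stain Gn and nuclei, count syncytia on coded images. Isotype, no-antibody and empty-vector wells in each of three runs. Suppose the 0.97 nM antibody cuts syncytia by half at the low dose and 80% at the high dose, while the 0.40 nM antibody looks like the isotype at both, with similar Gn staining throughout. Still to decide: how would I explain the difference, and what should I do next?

A Gn/Gc complex that reaches the cell surface first meets antibody for an hour at neutral pH. Assuming a well volume of roughly a millilitre or less, 10 μg of IgG gives at least about 70 nM, far above either dissociation constant. Both antibodies should therefore occupy nearly all accessible sites, and their roughly twofold affinity difference explains little. Accessibility may differ, however, because an epitope exposed on isolated Gn can be buried in the assembled complex. Similar Gn staining argues against unequal expression but does not establish that both test antibodies bound.

The complex then spends 20 minutes at pH 5.3, when Gn must move aside to let Gc insert into the neighbouring membrane and refold. An antibody that lets go in acid would leave it unprotected at the critical moment, particularly with no free antibody in the buffer. For a subnanomolar, bivalent IgG, looking exactly like the isotype would require substantial acid-induced release. That is possible but is not the leading explanation, and the antibody would face similar acidity in an endosome. The five-hour recovery mainly allows fusion already triggered to become visible.

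The likeliest explanation is a difference in epitope or binding geometry. The 0.97 nM antibody inhibits glycoprotein-mediated fusion in a dose-dependent way, plausibly by holding Gn over Gc or obstructing its rearrangement, whereas the 0.40 nM antibody binds without hindering that step. The next experiment is to measure binding of each antibody to unpermeabilised expressing cells, before and after the acid pulse, followed by competition and epitope mapping. Neutralisation assays with antibody added before or after attachment would then show whether the first acts after attachment on particles, and whether the second blocks attachment, which this result leaves open.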